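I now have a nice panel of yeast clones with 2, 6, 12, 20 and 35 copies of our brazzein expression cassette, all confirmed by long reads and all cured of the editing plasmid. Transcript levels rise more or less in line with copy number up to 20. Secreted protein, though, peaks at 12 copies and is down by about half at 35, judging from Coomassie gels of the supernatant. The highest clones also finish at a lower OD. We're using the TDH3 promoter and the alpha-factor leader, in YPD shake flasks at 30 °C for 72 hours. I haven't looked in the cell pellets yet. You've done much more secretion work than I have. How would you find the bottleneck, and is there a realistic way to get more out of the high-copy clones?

My best bet is overloaded ER folding, since brazzein needs four disulfides and your highest clones grow poorly.

1. Compare pellets and supernatants from the 6, 12 and 35 copy clones at 24, 48 and 72 hours, normalized to OD. Use reducing and nonreducing Tricine gels, ideally with a western.
2. Retained aggregates plus HAC1 splicing indicate folding stress. Try 20 to 25 °C first, then extra PDI1, with or without ERO1.
3. Leader-bearing precursor suggests poor entry or processing. Try the Ost1 signal with the alpha pro region if it is unglycosylated, or extra KEX2 if glycosylated.
4. Product that disappears late suggests proteolysis, so harvest earlier and buffer near pH 6.

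Recheck copy number at harvest too. Gains are realistic, but if cooling and PDI1 fail, optimize the 12 copy clone.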